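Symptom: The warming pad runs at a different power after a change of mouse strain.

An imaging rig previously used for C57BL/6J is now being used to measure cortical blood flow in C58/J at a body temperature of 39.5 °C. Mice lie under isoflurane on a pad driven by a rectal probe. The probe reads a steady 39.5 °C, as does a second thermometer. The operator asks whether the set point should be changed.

The probe controls the pad, so the set point is already body temperature. Strain matters when awake mice sit in air held at a fixed temperature. There, C58/J needs a chamber about 5 °C cooler than C57BL/6J, and new strains must be brought up from a low setting. On this rig, feedback compensates for each animal's heat balance, and a change in power is normal. Leave the set point at 39.5 °C, keep the probe secured, and continue imaging with routine anaesthetic monitoring.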